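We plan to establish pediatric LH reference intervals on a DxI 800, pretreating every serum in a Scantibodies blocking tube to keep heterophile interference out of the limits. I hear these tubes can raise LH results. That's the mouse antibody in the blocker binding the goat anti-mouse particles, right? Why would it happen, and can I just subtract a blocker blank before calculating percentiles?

That interaction is a plausible cause, though the blocker could instead be combining with something in certain sera. The rise itself is real: among children with suspect readings, about a quarter of sera at least double on the DxI, some tenfold to fortyfold, while barely changing on a Cobas e601. No single blank corrects something so uneven, and your upper limits would be inflated if healthy children's sera respond similarly. Run questionable sera untreated and treated on both platforms, rejecting blocked values that rise well above the Cobas readings. Build your intervals from untreated serum.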